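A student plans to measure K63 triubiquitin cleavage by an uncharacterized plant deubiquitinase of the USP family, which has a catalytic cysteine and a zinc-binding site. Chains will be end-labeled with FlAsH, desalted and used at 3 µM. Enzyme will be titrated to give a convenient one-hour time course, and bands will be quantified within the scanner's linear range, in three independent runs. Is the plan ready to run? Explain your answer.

Saturated bands often spoil gel kinetics, but working within the scanner's linear range takes care of that.

The weaker point is that activity is only ever observed in the presence of a reporter that could react with the enzyme. A probe cannot be relied on to bind only its intended target when the catalyst offers similar groups. If it slows the catalyst, all replicates are slowed alike, and a titration conceals the loss by supplying more protein.

In this plan, FlAsH is an arsenical that binds thiols, and the enzyme needs a thiol for catalysis. FlAsH impairs the related enzyme USP54, possibly through its catalytic cysteine or zinc sites. That doesn't establish that the plant enzyme is sensitive, but if it is, the student will report a reproducible underestimate. Desalting doesn't settle the matter, since attached dye might also inhibit.

The plan therefore needs a test first. The student should set the enzyme concentration on unlabeled chains, then compare labeled and unlabeled chains by Coomassie under identical conditions. Matching rates would justify keeping FlAsH. If labeled chains are slower, tagged chains without dye and unlabeled chains with free dye should help to locate the cause. The replacement is the one used for USP54: a single C-terminal cysteine on the proximal ubiquitin, labeled for an hour with 1.1 equivalents of TAMRA–maleimide, quenched with 5 mM DTT and freed of excess dye. That substrate must pass the same comparison before the enzyme concentration is optimized.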